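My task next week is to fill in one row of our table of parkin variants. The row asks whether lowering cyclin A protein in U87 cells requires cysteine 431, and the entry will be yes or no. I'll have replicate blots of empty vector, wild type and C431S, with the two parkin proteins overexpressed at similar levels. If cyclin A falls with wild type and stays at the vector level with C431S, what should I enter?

I should start with what the entry claims. It says that an effect on protein abundance depends on a particular residue. Replacing that residue and seeing whether the effect survives is the direct test, and similar parkin levels make the comparison fair.

C431S causes trouble when someone uses it to decide how cyclin A falls. In these cells it impairs repression of the transcript as well as preventing the protein decrease, so recovery can't be taken as proof of degradation. My row makes no choice between degradation and transcription, however. Whichever route carries the effect, and whatever the reason for the mutant's poor repression, losing the effect upon substitution answers the question I was given.

The three planned conditions are therefore enough. I'll normalize cyclin A to the loading control and compare each construct with vector across the replicates as usual. Given that pattern, I'll enter "yes" and write that the decrease in cyclin A protein with overexpressed parkin requires cysteine 431.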